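**Handout: binding tests on partial systems**

The yeast two-hybrid assay is designed to detect protein pairs by switching on a nuclear reporter. Experimenters therefore often clip off a protein's membrane-anchoring tail. This can abolish an interaction that the full-length protein shows, possibly because the tail region provides a contact or lines up the partners.

In general, a piece that fails to bind tells you little about whether the whole will.

**Exercise**

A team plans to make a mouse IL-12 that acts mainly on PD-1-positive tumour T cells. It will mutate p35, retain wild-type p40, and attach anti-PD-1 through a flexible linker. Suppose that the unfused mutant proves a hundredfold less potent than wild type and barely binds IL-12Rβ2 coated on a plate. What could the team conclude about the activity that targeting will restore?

**Solution**

The plate presents one piece of an assembly, so it may understate binding to the whole. The coated chain corresponds to the clipped protein, and the absent IL-12Rβ1 to the tail. On cells, p40 probably captures IL-12Rβ1 first, and p35 then recruits IL-12Rβ2 to signal. The consequence differs from that in yeast, because here a negative result promotes a candidate. The team would expect the antibody to replace an attachment that may never have been lost.

Neither result establishes that targeting will help. A p35 mutant that retains cell binding gains essentially nothing, so select for lost binding to intact cells. Titrate tagged, untargeted mutants and wild type on cells with both chains, from 10 pM to 1 µM, subtracting receptor-negative background in flow cytometry. Include p40 mutants, and advance weak binders that signal at high doses. Then measure rescue as the EC50 of an irrelevant-antibody fusion divided by that of the targeted fusion.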